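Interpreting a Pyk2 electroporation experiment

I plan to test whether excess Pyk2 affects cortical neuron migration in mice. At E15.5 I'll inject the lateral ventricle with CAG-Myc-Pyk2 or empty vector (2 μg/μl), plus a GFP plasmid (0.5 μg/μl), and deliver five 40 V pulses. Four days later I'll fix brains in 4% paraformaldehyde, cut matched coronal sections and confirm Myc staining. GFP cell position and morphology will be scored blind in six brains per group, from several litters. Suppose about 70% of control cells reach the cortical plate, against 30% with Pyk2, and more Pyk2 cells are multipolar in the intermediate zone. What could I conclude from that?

Let's list what differs between our groups besides Pyk2. Surgery, pulses, age and DNA dose match, but the empty vector makes no protein. Could the burden of expression alone stall neurons? Cortical neurons ordinarily migrate well while making abundant CAG-driven reporters, and a small Myc tag is unlikely to change that. A fall from 70% to 30% is far more than we would expect from burden.

Next, do we count equivalent cells? We use GFP in both groups, and competition between plasmids might dim it in one. But to produce this shift, we would have to lose roughly four fifths of the cortical plate cells while keeping the deeper ones. Modest dimming wouldn't do that, and selective death on that scale should leave conspicuously sparse labelling. GFP cells that missed the Pyk2 plasmid would only shrink our effect.

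So we can conclude that excess Pyk2 impairs radial migration by this stage. The extra multipolar cells in the intermediate zone suggest a hindered multipolar-to-bipolar transition. One time point can't tell us whether they are delayed or permanently arrested, and we haven't shown that kinase activity is responsible or that endogenous Pyk2 is required for normal migration.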